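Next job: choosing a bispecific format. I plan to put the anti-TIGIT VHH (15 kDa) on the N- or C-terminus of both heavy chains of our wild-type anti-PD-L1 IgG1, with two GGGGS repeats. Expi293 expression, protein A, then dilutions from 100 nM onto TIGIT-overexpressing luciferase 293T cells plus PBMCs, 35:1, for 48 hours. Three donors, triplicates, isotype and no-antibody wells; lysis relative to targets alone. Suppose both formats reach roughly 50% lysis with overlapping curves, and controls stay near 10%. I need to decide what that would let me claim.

Let's follow an NK cell into the well. Within minutes, antibody is coating the targets, and over the first hours our cell settles, grips clustered Fc through CD16a and degranulates. Could the VHH block that grip? CD16a binds the lower hinge and upper CH2, while our VHH hangs flexibly beyond either the Fab tip or CH3. Serious obstruction is unlikely, and 50% lysis against 10% background argues against it. A format-specific penalty big enough to matter should separate the curves.

Our NK cell may carry TIGIT itself, so its neighbours could attack it while we wait. But overexpressing targets should be much more densely coated, and the observed killing shows that enough effectors survive to do the job.

By the second day, our cell has shed some CD16a and released interferon gamma, which may raise the normally low PD-L1 on the targets. Could the Fabs then drive killing? They would have to rival abundant TIGIT available from the start, so we'd expect a minor contribution. Parental anti-PD-L1 and TIGIT-negative targets would confirm that.

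So we can claim that both formats support comparable PBMC-mediated killing of TIGIT-high cells, most likely by ADCC, provided the curves overlap through their rising portions at matched molarity. Because we measure cumulative loss over 48 hours, we haven't shown identical kinetics, nor have we tested checkpoint blockade or killing at natural TIGIT density. We can keep both candidates and choose on yield, aggregation, stability and blocking activity, checking especially that the N-terminal VHH preserves PD-L1 binding.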